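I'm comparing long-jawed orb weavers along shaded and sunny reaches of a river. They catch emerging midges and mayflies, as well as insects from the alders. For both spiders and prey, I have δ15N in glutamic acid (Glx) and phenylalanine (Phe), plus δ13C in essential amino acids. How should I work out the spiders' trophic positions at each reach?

The key decision is to treat the spider's feeding step on its own. It seems to increase Δ, the Glx−Phe difference, by about 1.9‰ instead of the customary 7.6‰. Ignoring this lowers every spider estimate by about 0.75.

Start by estimating each sample's algal protein fraction, f, from the carbon data, treating litter as terrestrial. Set β = 3.4f − 8.4(1 − f). Then use two equations:

Spider TP = 2 + (Δ − β − 1.89) / 7.64

Insect TP = 1 + (Δ − β) / 7.64

Carry through your errors in f and Δ, with standard deviations of 1.39‰ for the spider step, 0.6‰ for other steps, 0.9‰ for algal β and 1.6‰ for plant β.

The spider constant is poorly established, especially for web builders like yours. Within each food channel, subtract the lowest prey's Δ from the spiders' Δ. This gives a noisy upper bound, and values well under 7.6‰ argue against the customary figure. Finally, look for spiders sitting about one level above their diet-weighted prey, remembering that predation among spiders will be undercounted.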